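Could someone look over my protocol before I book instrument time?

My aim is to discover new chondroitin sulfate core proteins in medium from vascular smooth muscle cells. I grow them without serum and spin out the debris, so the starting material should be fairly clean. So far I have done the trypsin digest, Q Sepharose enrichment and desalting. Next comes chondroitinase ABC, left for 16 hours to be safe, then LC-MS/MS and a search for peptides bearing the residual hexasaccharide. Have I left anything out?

Yes, you need a nuclease digestion ahead of the chondroitinase. Spinning out debris leaves dissolved DNA and RNA behind, and Q Sepharose enriches them because they are polyanions, just like your chains. They can slow the lyase so much that 16 hours still leaves more octasaccharide than hexasaccharide. A new core protein seen only with the longer stub would never appear in your results.

Take up the desalted material in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Add benzonase and allow two hours at 37 °C. Inactivate it with heat, wash the fragments away on an ultrafilter that retains your glycopeptides, and then start the chondroitinase.

Widen the search as well, particularly for any sample that misses this treatment. The shift on serine is 993.2809 Da, plus 379.1115 Da for each extra disaccharide (try zero to four), plus 79.9568 Da for each sulfate.

This has not been tested broadly, and medium with little nucleic acid may digest well anyway. Running a small portion without benzonase and comparing remnant sizes will tell you about yours.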